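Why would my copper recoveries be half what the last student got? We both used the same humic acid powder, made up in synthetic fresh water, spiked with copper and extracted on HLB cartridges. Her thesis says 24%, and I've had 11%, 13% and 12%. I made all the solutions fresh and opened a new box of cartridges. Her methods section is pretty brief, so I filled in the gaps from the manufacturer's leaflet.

My best bet is that she acidified before loading and you didn't. I'd check these in order:

1. Near neutral pH, humic acid is charged and much passes through with its copper. Acid releases some copper, but better retention of the organic matter can outweigh that. The balance is less certain on HLB than on PPL, so compare duplicates at pH 2 and 7, watching for humic acid precipitating.
2. Fresh solutions may not have equilibrated. Dissolve the humic acid fully in dilute alkali, neutralise it and allow 24 hours after spiking.
3. The leaflet's method may lose copper. Omit any methanol-containing wash, load at 2 to 5 mL/min and try a second elution.

Analyse the feed, flow-through, wash and both eluates. Copper in the wash or second eluate points to the third cause, while a low feed suggests losses before extraction.

Ask for her notebook too, checking pH, sorbent mass and copper to humic ratio. Your replicates agree well, so if the gap persists, report your value with its conditions.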